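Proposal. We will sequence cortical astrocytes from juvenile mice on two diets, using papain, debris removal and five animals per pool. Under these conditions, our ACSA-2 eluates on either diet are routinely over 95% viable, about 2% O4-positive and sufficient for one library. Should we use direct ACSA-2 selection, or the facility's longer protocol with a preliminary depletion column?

Review. Defining a sample by one antigen invites the question of what else is captured, since other lineages' transcripts would be credited to the target. In four-week forebrain, O4-positive oligodendroglia can constitute a third of an ACSA-2 eluate, probably through shared antigen, and anti-O4 depletion is then warranted.

That problem requires such cells to reach the eluate in quantity. Yours are rare in both groups, and already below the roughly 6% that depletion can leave. Use direct selection. Block Fc receptors, label with ACSA-2 beads for 15 minutes at 2–8°C, enrich over two columns and proceed to lysis.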